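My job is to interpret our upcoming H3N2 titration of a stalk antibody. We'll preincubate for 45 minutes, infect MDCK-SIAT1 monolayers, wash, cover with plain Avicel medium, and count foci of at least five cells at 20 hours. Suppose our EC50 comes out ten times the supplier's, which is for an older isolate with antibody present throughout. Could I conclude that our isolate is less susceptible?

The two numbers would differ in length of exposure as well as in virus. An inhibitor that acts during growth looks weaker when it is withdrawn early, since whatever slips past it then multiplies freely.

Our foci would grow with no antibody around them, whereas the supplier's had to spread in its presence, probably with newly made HA being bound on the cell surface. That alone can raise a stalk antibody's EC50 about tenfold. The evidence covers just one antibody, so I can't apply a correction factor, but I could easily be blaming the isolate for our wash.

So I couldn't conclude it. With multicellular foci, the overlay can supply most of a stalk antibody's potency, while preincubation may add almost nothing. I'll titrate both isolates together in triplicate, with antibody at full concentration from preincubation through the overlay, and the same five-cell threshold. A washout arm, extended to 100 times the supplier's EC50, should show how much timing contributes. Only a gap that persists with antibody in the overlay will count as reduced susceptibility.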